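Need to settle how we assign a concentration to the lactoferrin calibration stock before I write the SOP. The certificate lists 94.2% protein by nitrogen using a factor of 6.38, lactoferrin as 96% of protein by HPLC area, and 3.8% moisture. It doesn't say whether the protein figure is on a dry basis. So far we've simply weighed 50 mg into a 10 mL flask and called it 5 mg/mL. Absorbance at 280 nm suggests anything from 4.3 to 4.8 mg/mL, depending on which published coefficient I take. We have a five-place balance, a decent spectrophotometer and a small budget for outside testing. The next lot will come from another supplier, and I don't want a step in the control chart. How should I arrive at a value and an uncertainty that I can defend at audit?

I'd assign the value by amino acid analysis, corrected for HPLC purity, and carry it between lots by absorbance. Provisionally, your stock is 4.52 mg/mL if the protein figure is as received, or 4.35 if dry basis, so calling it 5 overstates results by 11 to 15%.

1. Ask the supplier which basis applies. Treat the certificate as a cross-check, since 6.38 is a generic dairy factor.
2. Define in the SOP whether lactoferrin mass includes its glycans, as this shifts the value by several percent.
3. Prepare three independently weighed stocks and freeze single-use aliquots. Send one from each to an ISO 17025 laboratory for analysis against traceable amino acid standards.
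4. Measure absorbance at 280 nm on the same stocks, diluted to about 0.5 and corrected for scatter, to derive your own coefficient. Iron saturation affects it, so record that for each lot.
5. Combine the relative standard uncertainties for analysis, purity, preparation and stability in quadrature, then double. For example, 2.5%, 1%, 0.5% and 1% give about 6% expanded uncertainty.
6. Compare old and new lots by HPLC with your control sample over three days, against a preset limit.

If the budget won't stretch, use the certificate with measured moisture and a wider uncertainty. Correcting today's value will itself shift the chart, so document that and rescale the history before changing supplier.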